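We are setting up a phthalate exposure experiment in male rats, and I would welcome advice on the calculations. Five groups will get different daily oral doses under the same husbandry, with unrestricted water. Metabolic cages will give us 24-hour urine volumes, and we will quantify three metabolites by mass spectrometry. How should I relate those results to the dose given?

Whole-day collection under shared husbandry is a reason to question routine multiplication by volume. In female rats given pesticides, it barely helps most polar metabolites track dose and reportedly hinders other analytes. For males and phthalates, that needs testing.

Check whether volume varies with dose, and present both measures if so. Otherwise, regress each metabolite's log concentration on log volume, including dose group as a factor. A volume coefficient convincingly below −0.5 shows that conversion reduces log-scale scatter. Fit concentration first, fit amount beside it, and switch only the metabolites that clearly benefit.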